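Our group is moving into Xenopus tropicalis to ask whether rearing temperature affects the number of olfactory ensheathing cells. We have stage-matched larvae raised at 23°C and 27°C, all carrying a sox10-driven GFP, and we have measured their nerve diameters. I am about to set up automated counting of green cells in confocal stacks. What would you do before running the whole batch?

First establish whether the green cells are the ones that wrap axons. In larval X. laevis, sox10-GFP picks out only a few round, unidentified cells, chiefly at the nerve surface, even with antibody enhancement. The fusiform wrapping cells, roughly 300 per nerve, appear with vimentin staining. If your line behaves similarly, your software would compare the wrong population.

Results are mixed across labs and may not transfer to tropicalis, so test a few larvae from each temperature:

1. Electroporate the nose with fluorescent dextran and wait about three days.
2. Fix for one hour and slice horizontally at 300 µm.
3. Start with anti-vimentin at 1:250 for two nights at 4°C, and also stain for GFP and nuclei.
4. Reslice complete stacks at the front, middle, and back of the nerve to see which label surrounds axon bundles.

If only vimentin does, count nuclei belonging to bipolar vimentin-positive cells, leaving out the bulb. Report them as putative ensheathing cells, as some fibroblasts may stain. Use GFP for counting only if it demonstrably covers the wrapping population.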